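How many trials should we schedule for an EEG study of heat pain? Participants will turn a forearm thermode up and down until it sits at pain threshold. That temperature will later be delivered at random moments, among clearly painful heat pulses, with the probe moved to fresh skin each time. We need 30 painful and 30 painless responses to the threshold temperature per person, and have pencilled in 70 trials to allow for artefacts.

Best answer: Repeatedly heating one patch would be most people's worry, but moving the probe addresses it.

Your arithmetic assumes that a boundary found while steering a stimulus stays put once someone else steers. Control and foreknowledge probably reduce pain, and surrounding painful trials may increase it, so a self-chosen boundary can prove too intense.

If that holds for your thermode, painless trials will be scarce. Should only a quarter be painless, 70 trials would give about 18 before artefact rejection, and you would need 120 to expect 30.

With electrical stimuli, self-set levels can hurt on most test trials even after aiming below threshold and shortening the train. Repeating the self-calibration doesn't fix it. For heat this is only a suspicion, and the electrical corrections can't be converted into degrees.

Settle it before booking sessions. Pilot the self-chosen temperature with your real random timing and painful pulses, and count the painful reports. If they are well over half, lower the temperature in small steps and retest. Follow the split across blocks, particularly if people reset to higher temperatures. Then divide 30 by the observed proportion of the rarer response, and add allowances for artefacts and variation between people.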